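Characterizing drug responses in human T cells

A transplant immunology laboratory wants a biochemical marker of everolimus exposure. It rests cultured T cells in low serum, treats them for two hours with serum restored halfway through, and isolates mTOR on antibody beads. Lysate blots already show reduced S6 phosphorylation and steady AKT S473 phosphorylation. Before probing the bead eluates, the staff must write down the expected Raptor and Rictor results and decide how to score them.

Both proteins may decline. It is tempting to require constant Rictor because AKT phosphorylation is constant, but that rule could reject valid samples. Phosphorylation integrates kinase activity, phosphatases and feedback, while bead recovery requires a complex to withstand extraction. Everolimus can reduce Rictor recovery while sparing phospho-AKT, and ATP-competitive inhibitors can do the reverse.

Score each partner separately:

Relative recovery = (partner/precipitated mTOR) with drug ÷ (partner/precipitated mTOR) with vehicle.

Use matched cells from about four or more donors, and measure phosphorylation in the same lysates. Include rested cells that receive no fresh serum, because the drug might either prevent a serum-driven gain or reduce existing association. Confirm any decline by capturing Rictor and detecting mTOR.

A low score means that less association was recoverable. It does not establish that mTORC2 was inactive or disassembled in living cells. The detailed evidence comes from mouse fibroblasts extracted with digitonin, so the laboratory must establish the T cell response in its own buffer before setting acceptance limits.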